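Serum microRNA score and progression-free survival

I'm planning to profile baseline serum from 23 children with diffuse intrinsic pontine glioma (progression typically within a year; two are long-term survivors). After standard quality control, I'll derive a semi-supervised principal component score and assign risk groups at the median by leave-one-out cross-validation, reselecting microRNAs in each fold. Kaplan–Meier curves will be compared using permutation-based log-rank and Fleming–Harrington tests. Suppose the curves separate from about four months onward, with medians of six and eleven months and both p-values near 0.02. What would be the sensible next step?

The obvious reading is that the score carries prognostic information, with about five months between the group medians.

The main threat with so many microRNAs and only 23 children is overfitting. However, you reselect microRNAs in each fold, so no child's outcome helps build the score that classifies that child. Permutation testing, with the whole cross-validation repeated for each shuffle, then accounts for the dependence between folds. The two long-term survivors are also unlikely to explain the result, since these tests use the order of events and the curves already separate at four months. The two p-values come from the same data and count as one piece of evidence.

The reading therefore holds as a promising finding of uncertain size, and the next step is independent validation. Fit the final model on all 23 children, lock its microRNAs, weights, normalization and cutoff, and apply it blind to baseline sera from a new, preferably larger and multicentre cohort. Prespecify the progression-free survival analysis, and plan for a smaller difference than you observed.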